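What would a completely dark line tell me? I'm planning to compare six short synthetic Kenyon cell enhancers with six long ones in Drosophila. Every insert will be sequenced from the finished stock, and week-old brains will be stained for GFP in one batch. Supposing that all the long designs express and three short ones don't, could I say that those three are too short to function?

Most people would suspect a cloning error, but sequencing the finished stocks covers that. The weaker point is that you verify the instructions without verifying that anything is there to carry them out. In such a test, an absent responder and an ineffective instruction give the same result.

Your responders are the Kenyon cells. If they are missing or have taken on another identity in those three lines, good enhancers could look dead. You would blame length, and possibly miss damage to the brain. The nine expressing lines can't rule this out, since they are different flies.

You can't call the three inactive until you have shown their target cells with a marker independent of the reporter. Add mouse anti-Dachshund to rabbit anti-GFP, with well-separated fluorophores, for about ten brains per line and an age-matched positive control. Look specifically at the Kenyon cell body clusters, from top to bottom. If they stain normally, you can report no detectable activity at one week. If Dachshund is missing there too, yet visible elsewhere in the brain, report possible cell loss and an inconclusive test, and don't use that line as evidence about length.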